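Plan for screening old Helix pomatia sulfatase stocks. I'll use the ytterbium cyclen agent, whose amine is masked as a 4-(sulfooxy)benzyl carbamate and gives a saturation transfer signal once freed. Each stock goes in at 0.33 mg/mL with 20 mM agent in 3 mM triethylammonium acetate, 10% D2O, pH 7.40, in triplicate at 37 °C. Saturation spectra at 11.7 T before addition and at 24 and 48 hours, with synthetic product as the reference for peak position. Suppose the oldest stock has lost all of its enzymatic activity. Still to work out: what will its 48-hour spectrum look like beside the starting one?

The 48-hour spectrum should look essentially the same as the starting one. It will show the direct water saturation dip and any features of the masked complex, with no new peak at the position given by the synthetic product.

The amine is freed only when loss of sulfate exposes the phenol and triggers self-immolation. Could two days in warm solution do that without enzyme? Aryl sulfate monoesters hydrolyse readily in hot acid, but an unactivated one like this is very stable near neutrality, with a half-life at 37 °C of years or longer. The benzyl carbamate also holds while the phenol stays masked. A clear saturation transfer peak needs roughly millimolar product, meaning several percent of the 20 mM agent, and spontaneous cleavage will fall far short of that. The added protein, at 0.33 mg/mL, is too dilute to contribute appreciable signal.

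All three replicates of the dead stock should therefore overlay at 0, 24 and 48 hours within noise, and any stock that develops the product peak can be scored as retaining activity.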